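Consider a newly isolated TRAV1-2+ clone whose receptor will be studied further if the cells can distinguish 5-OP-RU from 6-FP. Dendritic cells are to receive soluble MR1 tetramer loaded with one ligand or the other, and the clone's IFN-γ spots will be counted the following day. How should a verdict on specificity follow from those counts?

Most people would subtract control spots from agonist spots at one high dose, d. With background B, those counts are B + A(d) and B + C(d), so their difference equals the agonist response only if C(d) is zero. Plate-bound silence doesn't ensure this, because abundant MR1/6-FP given to dendritic cells can provoke IFN-γ, on qualitative evidence from a lone clone. Therefore measure B in reagent-free wells and titrate both tetramers with your cells. A clean window isn't assured, so judge specificity only at matched doses where A(d) is clearly positive and C(d) is undetectable.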